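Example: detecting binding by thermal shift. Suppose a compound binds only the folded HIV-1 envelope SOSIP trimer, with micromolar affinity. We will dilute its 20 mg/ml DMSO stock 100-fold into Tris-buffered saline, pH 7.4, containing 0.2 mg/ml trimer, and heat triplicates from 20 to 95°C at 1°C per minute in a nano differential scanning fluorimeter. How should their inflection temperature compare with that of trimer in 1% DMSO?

Let's put the amounts side by side. We dilute to 0.2 mg/ml compound in 1% DMSO, matching the control. Assuming roughly 400 Da, that is 500 µM. Our trimer is about 1 µM, or 3 µM sites if each protomer binds one molecule. With a Kd of, say, 10 µM, we have about 98% occupancy and negligible ligand depletion.

Could we lose that excess through precipitation or weaker binding when hot? We would need the dissolved concentration to fall to around the Kd or below, and we have a roughly fiftyfold margin. Micromolar binding also usually equilibrates within seconds, comfortably faster than our ramp.

Could the compound disturb the optical signal? At 500 µM, an aromatic molecule may absorb some excitation light, but uniform dimming largely cancels in the 350/330 nm ratio and does not move the inflection. A compound-only capillary would reveal any troublesome fluorescence.

Since binding stabilises only the folded state, we expect a higher inflection temperature than in 1% DMSO alone, roughly by one to a few degrees. The exact shift depends on the unfolding enthalpy and affinity near the transition, and because trimer unfolding is irreversible, we should treat it as an apparent melting shift.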